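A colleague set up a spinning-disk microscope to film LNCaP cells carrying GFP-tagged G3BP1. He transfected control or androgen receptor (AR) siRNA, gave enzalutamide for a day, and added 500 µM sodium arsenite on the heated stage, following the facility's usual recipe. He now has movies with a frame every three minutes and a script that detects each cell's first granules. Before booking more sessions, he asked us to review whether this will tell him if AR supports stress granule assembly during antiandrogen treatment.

The movies need repeating with about one twenty-fifth as much arsenite. AR's contribution is lost above roughly 100 µM, probably because severe stress overrides a supporting factor. Frequent imaging cannot recover it, and halving the dose is not enough. Enzalutamide lowers the threshold for assembly, so test AR where neither treatment induces granules alone but the pair does.

1. Pretreat control-siRNA reporter cells with 10 µM enzalutamide or vehicle for 24 hours. Expose both sets to 0, 10, 20, 50 and 100 µM arsenite for 60 minutes.
2. Take the lowest dose that gives clear granules with enzalutamide while vehicle cells remain at background, probably about 20 µM. A half-maximal dose in vehicle cells would overshoot.
3. Check each treatment alone under the actual illumination. If arsenite alone produces granules, reduce it.
4. Film control and knockdown cells at that dose after the same pretreatments. Score the granule-positive fraction at 30, 60 and 75 minutes, shifting these times if controls run faster or slower.
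5. Compare the two siRNAs under enzalutamide plus arsenite. Expect knockdown cells to trail at 30 and 60 minutes and catch up around 75. Call this delayed assembly, which does not make AR essential.
6. Confirm AR depletion, and check that G3BP1, YTHDF3, YB-1 and CAPRIN1 levels are unchanged.
7. Repeat with an independent siRNA, since the suggested window rests on one line and one siRNA.
8. Run an AR protein degrader alongside, verifying that the mRNA persists. Because siRNA removes both transcript and protein, a delay with siRNA but none with thorough degradation points to the transcript.

Keep the existing movies only to establish that both groups are able to make granules.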